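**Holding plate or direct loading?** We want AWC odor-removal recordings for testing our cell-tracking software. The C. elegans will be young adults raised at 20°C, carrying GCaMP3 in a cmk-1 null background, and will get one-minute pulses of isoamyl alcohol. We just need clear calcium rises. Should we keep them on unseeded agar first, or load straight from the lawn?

**Accepted answer.** Your choice changes the subject's recent nutrition, whose effects often outlast the meal. In yeast, ethanol-grown cells drive the ADH2 promoter strongly, while cells that have just finished their glucose in minimal medium barely do.

In wild-type worms, being fresh from food can silence the very rise you want. Not all groups find this, so with wild type you would check fed against starved animals.

But that suppression requires the kinase CMK-1, which your strain lacks. These mutants respond robustly to odor removal whether fed or starved, and you aren't drawing comparisons with wild type. Load straight from the lawn, record a baseline, and deliver your pulse.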